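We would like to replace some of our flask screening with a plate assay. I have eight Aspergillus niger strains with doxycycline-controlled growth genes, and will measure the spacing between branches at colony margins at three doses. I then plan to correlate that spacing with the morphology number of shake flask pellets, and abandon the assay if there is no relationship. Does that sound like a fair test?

It could discard a useful assay. In at least one conditional A. niger strain, induction makes flask pellets bigger and rounder without shifting morphology number, since solidity falls enough to offset the better aspect ratio. Branch spacing might predict changes that this score conceals.

Include the parent at every dose, express diameter, area, aspect ratio and solidity relative to it, and test spacing against each. Look at the pellet margins before scoring reduced solidity as worse growth. Keep the plate assay for whichever individual features it predicts well.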